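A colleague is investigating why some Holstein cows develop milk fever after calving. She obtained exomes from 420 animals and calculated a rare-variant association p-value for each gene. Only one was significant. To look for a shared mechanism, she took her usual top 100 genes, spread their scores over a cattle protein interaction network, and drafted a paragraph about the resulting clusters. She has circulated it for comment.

**Review:** Please redo the gene selection before interpreting these clusters. Diffusion with HotNet2 chiefly retains connected genes from your input, so with 100 weak candidates, most cluster members could be noise.

Count the network genes whose Benjamini–Hochberg adjusted p-value is under 0.5. Use them if there are at least 20, and otherwise take the leading 20 regardless of significance. Heat them with −log p, leaving the rest at zero. Tightening to 0.05 would sacrifice power or prevent a run, and local false discovery rate inflections are unreliable. This guidance is simulation-based, so also repeat the whole analysis with permuted disease labels.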